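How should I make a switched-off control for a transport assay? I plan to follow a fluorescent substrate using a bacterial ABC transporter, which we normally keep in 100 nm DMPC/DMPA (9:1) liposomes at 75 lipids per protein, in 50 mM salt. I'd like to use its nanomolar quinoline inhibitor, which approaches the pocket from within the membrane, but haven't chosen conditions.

Best answer: Look at the journey your compound has to make. Any agent that must traverse a surrounding layer can act only as far as that layer lets it in. Anatomists meet this when the eye's jelly clings to a fish retina: the cells beneath take up little stain, and the animal's eyesight is probably underrated as a result.

With lipid as the intervening layer, your "off" sample could stay on, and subtracting it would erase real transport. For this transporter and inhibitor, expect to need around 300 molecules per protein in DMPC/DMPA, but about ten in POPE/POPG. The compound may penetrate your usual bilayer badly, though the cause isn't settled.

Don't just add 300, because drug could then be 80 mole percent of the membrane and might make it leak. Reconstitute in native-like POPE/POPG (4:1) as well, still at 75 lipids per protein. Titrate ATPase activity in both from 1 to at least 300 equivalents, after an hour at room temperature, against their own solvent controls. Then run both your active and switched-off transport samples in the mixture that responds at a low dose.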